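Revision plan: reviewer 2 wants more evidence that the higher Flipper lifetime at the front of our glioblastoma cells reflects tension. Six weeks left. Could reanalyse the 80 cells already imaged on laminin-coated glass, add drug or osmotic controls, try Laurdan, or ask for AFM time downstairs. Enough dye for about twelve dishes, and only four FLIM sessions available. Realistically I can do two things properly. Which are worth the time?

I'd do the reanalysis and the osmotic control. In basal images on glass, even retracting edges read high over the outer 1 to 2 µm, probably from unadhered membrane, which can inflate a thin front region.

Plot lifetime against distance from the front and rear edges, excluding the outer 2 to 3 µm. A front-only decline over roughly 10 µm supports tension, while matching profiles mean softening the claim.

Spend two sessions and about eight dishes imaging the same cells before and within a minute or two of adding 100 to 200 mM sucrose, including medium-only controls and keeping the dye concentration constant. Look for that front slope shrinking, since a uniform drop only shows that the probe responds. Keep the other sessions for repeats.

Skip Laurdan, since it also senses lipid packing and can't separate tension from composition. AFM tether pulling is more direct, but swap it for the osmotic control only if downstairs already does it routinely.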